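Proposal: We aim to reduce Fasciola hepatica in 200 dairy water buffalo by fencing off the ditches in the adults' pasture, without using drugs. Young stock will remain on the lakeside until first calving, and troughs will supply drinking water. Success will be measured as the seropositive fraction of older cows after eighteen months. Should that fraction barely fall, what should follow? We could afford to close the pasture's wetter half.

Review: The intervention acts on adult life, but the outcome may reflect an animal's entire life. A measure that is slow to reset can stay unchanged after its source is removed, or when the source was always elsewhere. Your buffalo could bring their antibodies from the lakeside, in which case you would surrender half a pasture and leave the real source in use.

In untreated cattle, infection picked up as heifers seems to keep many cows seropositive for years, probably sustained by a handful of flukes. I can only suspect that buffalo do likewise, but mostly positive older cows shouldn't trigger closure until you have checked.

Using an ELISA validated for buffalo, plot numerical values against age before the grazing season, and add coproantigen tests or egg counts. A downward slope with little shedding would suggest lingering infection, whereas high values and several shedders among the oldest would suggest fresh intake. Then follow seronegative adults that graze only the fenced pasture, with serology at season's end and faecal tests about three months later. If they convert, restrict that pasture further. If only young stock convert, spend the money at the lakeside.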